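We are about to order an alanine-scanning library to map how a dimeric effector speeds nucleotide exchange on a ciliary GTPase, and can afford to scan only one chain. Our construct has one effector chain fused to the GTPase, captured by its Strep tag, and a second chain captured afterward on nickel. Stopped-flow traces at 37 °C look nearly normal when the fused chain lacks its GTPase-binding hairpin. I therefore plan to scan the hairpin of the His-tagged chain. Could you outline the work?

Traces like yours come from whatever is in the warm syringe, which may differ from what left the nickel column. A hairpin that binds the GTPase can also keep the assembly together, even from outside the dimer interface. Deleting it may liberate His-tagged chains that regroup as wild-type dimers and stimulate exchange in trans. You could then buy a library for the wrong chain, so hold the order until step 4 is done.

1. Complete the panel with hairpins on both chains, on either one and on neither. Prepare the lone GTPase and untethered mixtures too.
2. Inspect the nickel elution by gel, pooling just the early, stoichiometric portion. Dimers bearing two His tags trail behind, and their appearance suggests that chains are reassorting.
3. Polish by cold gel filtration and go straight to the assay. Cold probably helps, but separation can resume.
4. Determine masses for the whole panel by size exclusion with multiangle light scattering at 37 °C in stopped-flow buffer. Free effector dimer or assemblies of about double mass disqualify a construct. Neither retention volume nor a stable parent is an adequate substitute.
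5. Record binding, release and turnover beside the controls. Treat conflicting assays, or a mutant that behaves like the untethered wild-type mixture, as warnings.
6. Choose using only constructs that remain one species of the correct mass. If your present mutant qualifies and is active, the His-tagged chain's hairpin suffices. If only the reciprocal qualifies and is active, scan the fused chain. If neither is stable, their rates describe mixtures and cannot guide the purchase, whether high or low.

How much released dimers can conceal varies and is not well established. Gauge it by titrating wild-type effector into the complex lacking both hairpins.

Finally, budget for mass checks on the alanine variants you intend to interpret, because a substitution that weakens GTPase binding could loosen the complex too.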